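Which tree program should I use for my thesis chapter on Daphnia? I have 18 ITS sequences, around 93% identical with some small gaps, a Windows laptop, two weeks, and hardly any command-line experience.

Use MEGA. It's free, runs on Windows through menus, and covers alignment, model choice and maximum likelihood trees. With 18 sequences, you should have a first tree in an afternoon.

1. Put your sequences in one FASTA file with short, unique names. BLAST them to confirm identity and orientation, then add GenBank references and one or two closely related Daphnia species outside your study group as outgroups.

2. Align with MUSCLE inside MEGA using the defaults, and answer no when asked whether the data code for protein. Trim ragged ends and inspect the gaps. If they look messy, try the MAFFT web server with L-INS-i.

3. Run Find Best DNA/Protein Models and choose the model with the lowest BIC.

4. Build a maximum likelihood tree with that model and 1,000 bootstrap replicates. Choose Use all sites for gaps, because complete deletion discards every column with a gap in any sequence.

5. Root on the outgroup and display the original tree with bootstrap values, treating 70 or more as reasonable support. Repeat without any doubtfully aligned stretches to check that your main groups hold.

6. Export the tree in Newick format and polish the figure in FigTree or iTOL. Save the alignment, program version and settings for your methods.

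The best alternative is the IQ-TREE web server, which chooses a model automatically and is handy if MEGA runs slowly or you want a second opinion. Its ultrafast bootstrap values need to reach about 95 to count as strong. If your supervisor expects a Bayesian tree too, PhyloSuite lets you run MrBayes through menus.

If you have chromatograms, check them for double peaks before starting. ITS copies can differ within an individual, and many Daphnia hybridise, so code mixed sites with ambiguity letters and be cautious about oddly placed samples. Weak support among very similar sequences usually reflects too few informative sites, so report it as unresolved and keep your second week for writing.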